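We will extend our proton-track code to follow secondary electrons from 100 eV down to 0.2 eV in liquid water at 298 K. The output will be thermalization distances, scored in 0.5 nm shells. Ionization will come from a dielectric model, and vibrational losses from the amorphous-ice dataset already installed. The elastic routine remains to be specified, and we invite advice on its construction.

The easy way to fill this gap would be to take one more column from a dataset obtained in another phase. But each quantity in such a set has its own dependence on the sample and on how the signal was interpreted, and each needs separate justification.

I have no objection to the ice vibrational losses. The elastic column, even properly used as isotropic momentum-transfer values, can underscatter in the liquid, most seriously below 20 eV. Your distances would be too long and your tracks too diffuse. The origin of the discrepancy is unsettled, and published experience is uneven, so the proposal should include its own test.

Please specify elastic mean free paths derived from liquid-microjet measurements and ab initio calculations, with their matching differential cross sections. Rescaled ice data will not serve across your range. Verify that σ_el(1 − ⟨cos θ⟩) recovers the liquid momentum-transfer cross section, roughly 3–10 times smaller than σ_el over 1–100 eV and becoming comparable to it below 1 eV. Then commit to two benchmarks, because a faulty model can satisfy one: photoinjection distances below 2.5 eV, and the 7–8 nm root-mean-square radiolysis separation, first at 8–14 eV and then with your full secondary spectrum.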